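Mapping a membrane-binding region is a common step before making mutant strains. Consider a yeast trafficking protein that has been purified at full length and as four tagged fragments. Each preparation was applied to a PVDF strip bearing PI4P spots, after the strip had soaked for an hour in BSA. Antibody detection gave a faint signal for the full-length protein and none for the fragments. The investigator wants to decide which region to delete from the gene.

A deletion map is only as reliable as its negative results. These blanks might suggest that binding needs the entire protein, but blocking a strip beforehand can itself push a real lipid signal below detection. The proposed cause is that blocking proteins cover the much smaller head groups.

Repeat the assay before designing any strain. Spot a PI4P dilution series and dry it for 30–60 minutes. Add each construct to freshly made 3% BSA in PBS with 0.1% Tween 20, at matched molar concentrations within about 1–5 µg/mL. Transfer the dry strips directly into these solutions, so that blocking and binding begin together. Rock for 1.5 hours, wash, and detect the tag. Include solvent, a nonbinding lipid, an unrelated protein with the same tag and a known binding pair.

The improvement is not established for every protein. To check it, process pre-blocked replicates with equal protein incubation times and image all strips together. A fragment that now binds identifies a candidate region, which should be confirmed by liposome sedimentation before the deletion is made.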